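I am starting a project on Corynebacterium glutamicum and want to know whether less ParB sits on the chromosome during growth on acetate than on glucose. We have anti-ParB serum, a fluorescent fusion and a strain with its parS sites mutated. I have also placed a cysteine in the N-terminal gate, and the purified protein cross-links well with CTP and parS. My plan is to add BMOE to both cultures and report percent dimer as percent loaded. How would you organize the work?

A quick dimer measurement could tell you that almost nothing is loaded on either carbon source, even if the parS region is crowded with ParB. In Bacillus subtilis, cellular gate cross-linking is barely detectable despite strong localization, apparently because much of the bound protein has reopened. Blocking hydrolysis does not rescue the assay, since those clamps close largely without parS. Your homolog may differ, but its behaviour in a tube cannot settle that.

Make ChIP-qPCR of native ParB your main experiment.

1. Fix both cultures with formaldehyde, shear the DNA and immunoprecipitate with your serum.
2. Measure recovery relative to input at each parS site, its flanks and a distant locus.
3. Use the parS mutant, grown in each medium, as the baseline.
4. For totals, integrate background-subtracted ChIP-seq signal across entire enriched regions, ideally with a spike-in, and report relative occupancy.
5. Check the outcome against the fraction of fluorescence in foci.

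If conformation also interests you, first test whether cellular cross-linking separates your strains with and without parS.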